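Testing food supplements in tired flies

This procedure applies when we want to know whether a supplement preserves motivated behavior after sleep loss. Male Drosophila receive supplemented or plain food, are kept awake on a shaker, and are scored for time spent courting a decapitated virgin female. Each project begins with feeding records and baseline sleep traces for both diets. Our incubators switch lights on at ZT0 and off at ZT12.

Each score arises from a male's diet, his time awake, the hour of testing and the physical agitation he received. Plain-fed males court almost normally after shaking from ZT12 to ZT0, so the convenient overnight run leaves a supplement almost nothing to protect.

1. Establish a deficit on plain food. Shake from ZT12 to ZT4 for 15 seconds per minute. Sixteen hours impairs courtship severely, giving room to detect protection. Twelve hours placed at ZT16-ZT4 offers a milder challenge.

2. Pilot each new stock or chamber. Cross 12-hour and 16-hour windows with endings at ZT0 and ZT4, because support for these schedules is limited to one strain and setup.

3. Keep unshaken males on each diet for every test hour. Both food and time of day may alter courtship independently.

4. Include an equal-shaking control. Total shaking is window length multiplied by the fraction of time shaken. Since 16 × 15/60 and 8 × 30/60 both equal four hours, use ZT20-ZT4 at 30 seconds per minute. Plain-fed males should court much more after this than after the long window. Otherwise, you may be testing protection against mechanical stress. Do not substitute males shaken yesterday, which have had a night to recover.

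5. Assay about 24 males per group for ten minutes, beginning 30 minutes after shaking ends. A fixed delay equalizes the chance to recover.

6. Measure lost sleep and rebound in parallel males, against the same hours before deprivation. Rebound indicates accumulated sleep need, which lost minutes alone cannot establish. The traces also reveal whether one diet lets flies sleep through more shaking.

7. Record walking. Some slowing is expected, but an immobile male tells you little about motivation.

8. Compare the drop from unshaken controls between diets, and state the window. Protection under one schedule may not hold under another.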